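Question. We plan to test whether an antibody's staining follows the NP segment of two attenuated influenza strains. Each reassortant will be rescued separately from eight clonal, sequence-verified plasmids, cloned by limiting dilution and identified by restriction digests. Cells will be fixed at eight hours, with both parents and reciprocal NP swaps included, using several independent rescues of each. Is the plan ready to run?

Model answer. Dilution followed by marker typing can give false confidence that a culture holds one genotype. When two parents infect the same cells, their progeny carry competing versions of each segment. Several particles may then found one culture, and a digest may miss the lesser version. That is probably why some conventionally cloned influenza reassortants prove mixed on sequencing, leaving any segment assignment in doubt.

This requires both versions to have entered the culture. Here each rescue receives exactly one version of each segment, so even a well founded by several particles cannot contain the other parent's NP. A chance mutation is also unlikely to recur across independent rescues.

The plan is ready. Use the digests to confirm identity, stain the swaps beside the parents, and attribute the staining to NP if it follows that segment in both directions.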